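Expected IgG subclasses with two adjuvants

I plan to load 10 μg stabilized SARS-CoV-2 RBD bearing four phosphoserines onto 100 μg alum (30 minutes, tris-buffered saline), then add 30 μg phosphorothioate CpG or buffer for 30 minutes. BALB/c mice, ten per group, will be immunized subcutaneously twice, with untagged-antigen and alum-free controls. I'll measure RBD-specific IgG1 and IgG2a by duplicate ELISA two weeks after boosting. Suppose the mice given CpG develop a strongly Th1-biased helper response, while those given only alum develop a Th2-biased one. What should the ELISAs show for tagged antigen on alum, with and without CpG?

Each ELISA reports RBD-bound antibody of one subclass, reflecting the class switching that helper cells directed. IL-4 favours IgG1, while interferon-γ favours IgG2a. BALB/c mice carry the IgG2a gene, so the readout suits the strain. If CpG had no effect, both groups would show high IgG1 and little IgG2a.

CpG could compete with the antigen for alum. Roughly 4 to 5 nmol of oligonucleotide is added against 0.4 nmol of RBD, but the antigen binds first, through four phosphate monoesters that undergo ligand exchange much more readily than phosphorothioate diesters. Extensive displacement is therefore unlikely. Even partial release would mainly affect overall titre, and erasing the subclass difference would require the antibody response to nearly collapse despite the added adjuvant.

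Abundant IgG1 could also compete with IgG2a for coated antigen, and the two detection reagents may differ in sensitivity. Titration to endpoint limits the competition, while the reagent difference applies equally to both groups. Neither should hide a strong shift, although a ratio of one need not mean equal concentrations.

Tagged antigen on alum alone should give high IgG1 with low or near-background IgG2a. Adding CpG should raise IgG2a markedly, and with it the IgG2a/IgG1 ratio, by a rough estimate of tenfold or more. IgG1 will probably remain substantial and may fall, hold steady or even rise with the larger overall response, so its persistence would not contradict a Th1 bias.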